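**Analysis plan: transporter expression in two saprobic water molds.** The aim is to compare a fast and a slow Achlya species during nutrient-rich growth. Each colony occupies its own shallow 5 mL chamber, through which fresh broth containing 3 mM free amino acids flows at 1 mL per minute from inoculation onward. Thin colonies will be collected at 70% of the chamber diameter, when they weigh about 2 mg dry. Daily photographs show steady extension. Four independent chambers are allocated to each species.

Harvest will proceed at the planned diameter. Size is an unreliable guide in a closed dish, where a colony can consume its fixed stock of amino acids and go on gaining mass. Under those conditions, each culture would have to be staged by what remained in its broth.

These chambers receive a full volume of fresh medium every five minutes. The feed delivers 180 micromoles of amino acids per hour, or roughly 20 mg, which is about ten times the final dry weight of a colony. Uptake cannot meaningfully draw down that supply, however much longer the slower species takes. No depletion pilot or nutrient-based exclusion rule is needed.

Flow will continue until each colony is lifted and frozen. Extraction and library batches will contain both species in equal numbers. We will compare one-to-one orthologs, accounting for library size and transcript length, with the chamber as the unit of replication. Transporter differences will be reported as fold changes at a 5% false discovery rate, alongside colony age and flow rate.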